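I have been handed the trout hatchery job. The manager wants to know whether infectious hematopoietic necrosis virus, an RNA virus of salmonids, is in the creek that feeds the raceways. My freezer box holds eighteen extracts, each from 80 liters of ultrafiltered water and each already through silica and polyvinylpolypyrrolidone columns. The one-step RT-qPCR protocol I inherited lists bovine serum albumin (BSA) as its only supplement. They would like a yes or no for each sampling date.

My signal will come from whatever RNA the enzymes manage to copy, in a tube that also holds the remains of 80 liters of creek. The filter kept humic matter along with virus, and two columns may not have removed enough. A flat curve could therefore mean either no virus or a blocked reaction.

I can't count on BSA, which may buy me a cycle or nothing. The change that matters is adding T4 gene 32 protein (gp32), which seems to help reverse transcription and could be worth five cycles or more. I'll use 25 ng/µL final, with non-acetylated BSA at 400 ng/µL. For eighty 25 µL reactions, that means 5 µL of 10 mg/mL gp32 and 40 µL of 20 mg/mL BSA in the bulk mix. Each well gets 5 µL of template, and my standards get the identical mix. The betaine and GC enhancer stay on the shelf, since they can wreck RNA reactions.

Will it work here? The evidence is modest, other labs have had uneven results, and my kit may already tolerate inhibitors. So my first plate will hold target RNA spiked into the most inhibitory extracts and into clean water, in triplicate, with nothing added, BSA only, gp32 only, and both. After accounting for any virus already there, I'll subtract the water threshold cycle from the extract's to get ΔCt. Fold suppression is roughly (1 + E)^ΔCt, with E the fractional efficiency. Whichever mix fails least and lags least wins.

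Even then, all eighteen need spike checks, however clear they look. I'll use the fish virus assay itself, because a stand-in could reassure me falsely. Anything over about two cycles late gets diluted or cleaned again and rerun. I'm saving that for last, as diluting tenfold loses about 3.3 cycles. If a negative is still inhibited, I'll tell the manager that date is inconclusive.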